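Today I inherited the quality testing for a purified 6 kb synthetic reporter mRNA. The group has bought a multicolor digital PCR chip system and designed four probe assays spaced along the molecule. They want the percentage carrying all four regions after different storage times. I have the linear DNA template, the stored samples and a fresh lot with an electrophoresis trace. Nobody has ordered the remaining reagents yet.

I should test both reverse transcription workflows on the fresh lot before committing to either. Any region missed during copying makes an intact molecule look partial, so simply counting four-color partitions could blame storage for an assay failure. Labs get conflicting results, and nobody knows why.

One-step with Poisson-corrected linkage can come close to electrophoresis at roughly 9 kb, but that applies to two regions. It reportedly struggles with four, though published data are lacking. Making cDNA first with SuperScript IV and a single gene-specific 3′ primer preserves nearly 3 kb in cellular transcripts, only half my length. Hexamers and oligo(dT) risk losing much of the linkage.

I will start with the DNA, looking for under about 6% partial patterns. Then I will run the fresh RNA both ways, below 20% positive partitions, and compare Poisson-corrected intact fractions with the trace. Further dilution should leave those fractions steady. If neither agrees, I will validate one-step with just the outer assays and report it as a two-region measurement.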